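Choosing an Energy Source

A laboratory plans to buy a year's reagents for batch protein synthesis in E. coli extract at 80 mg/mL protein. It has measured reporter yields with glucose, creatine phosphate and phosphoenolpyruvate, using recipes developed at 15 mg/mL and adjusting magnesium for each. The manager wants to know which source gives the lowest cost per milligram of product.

Most people would divide each recipe's cost by its measured yield. That ranking may mislead, because concentrated extract needs more nucleoside triphosphates (NTPs), and the optimum differs among energy sources. First test each source at 80 mg/mL with one, two and three times the usual NTPs, extending toward sixfold if yield keeps rising. Doubling or tripling often restores much of the lost output, although it can inhibit dilute extract. Retune magnesium, then compare costs at each optimum, including the added nucleotides. Evidence across extract preparations is limited, so repeat the titration before ordering.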